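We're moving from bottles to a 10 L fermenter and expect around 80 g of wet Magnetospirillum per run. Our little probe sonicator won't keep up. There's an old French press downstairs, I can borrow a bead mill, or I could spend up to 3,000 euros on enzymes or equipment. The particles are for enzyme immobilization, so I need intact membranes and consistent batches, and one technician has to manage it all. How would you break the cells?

I would use the French press. It is well established for recovering magnetosomes with intact membranes, and 80 g gives only about 400 mL of suspension. With a 35 to 40 mL cell, three passes mean 30 to 36 fills, or roughly half a day for your technician.

1. Have the press and cell inspected, and check the cell's capacity. Spend the money on servicing, spare seals and valve parts, and good separation magnets.
2. Resuspend to about 20% wet weight per volume in cold 20 to 50 mM HEPES, pH 7.4, with protease inhibitor, 2 mM magnesium chloride and 10 µg/mL DNase I. Strain out clumps so the valve flows evenly.
3. Chill the cell and run at about 18,000 to 20,000 psi, within its rating, collecting on ice. Check the conversion chart, because the gauge often doesn't show the actual cell pressure.
4. On the first batch, count cells by phase contrast before disruption and after each pass. Aim for about 99% breakage, allowing two or three passes initially. Keep the number that works, but confirm breakage on every batch.
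5. Collect magnetically and wash five to ten times, including 1 mM EDTA and 200 mM NaCl in the early washes. Store at 4 °C, and avoid Tris if you will use amine coupling.

If the press is unserviceable or has only a small cell, look for time on a high-pressure homogenizer, using two or three passes at about 1,000 to 1,200 bar. That is also the better choice for several runs a week, though your budget would only cover a lucky secondhand find. Lysozyme with EDTA and freezing and thawing is a low-labour fallback, but lysis is less consistent and lysozyme can stick to the particles. I would skip the bead mill, as abrasion risks damaging the membranes.

Confirm membrane integrity by TEM initially, then track the protein-to-iron ratio and immobilized activity per milligram of iron. Unbroken cells follow the magnet through the washes, and their protein and iron can skew both figures, so press and wash again if you see any in the product. Freezing the paste in 20 g portions lets your technician harvest and purify on separate days.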